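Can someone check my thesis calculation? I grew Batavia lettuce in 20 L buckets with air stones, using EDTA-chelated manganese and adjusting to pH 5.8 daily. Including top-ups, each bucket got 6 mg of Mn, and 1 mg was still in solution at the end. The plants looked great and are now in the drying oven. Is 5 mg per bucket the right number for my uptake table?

Send those plants for manganese analysis and calculate uptake from their dry mass. Your 5 mg is an upper limit. They might contain all of it, or they might contain under 2.5 mg. Big shortfalls can occur with EDTA, your pH and healthy plants, even when the same subtraction works for other nutrients. Nobody has pinned down why.

For each bucket, weigh and submit the young leaves, mature leaves and roots as separate samples. Multiply kilograms of dry matter by mg/kg for each, then add them up. That sum belongs in your table. Don't skip the outer leaves, which can be much richer in Mn, and don't take it for granted that anything missing is in the roots.

Next, work out (tissue Mn + 1 mg) / 6 mg, making sure the 6 comes from analyzed feed. Run the equivalent calculation for a few other elements. If they land around 90 to 110% and Mn is well below, call the remainder unaccounted for.

If you can't afford analysis, write "at most 5 mg." Halving it would just be guessing.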